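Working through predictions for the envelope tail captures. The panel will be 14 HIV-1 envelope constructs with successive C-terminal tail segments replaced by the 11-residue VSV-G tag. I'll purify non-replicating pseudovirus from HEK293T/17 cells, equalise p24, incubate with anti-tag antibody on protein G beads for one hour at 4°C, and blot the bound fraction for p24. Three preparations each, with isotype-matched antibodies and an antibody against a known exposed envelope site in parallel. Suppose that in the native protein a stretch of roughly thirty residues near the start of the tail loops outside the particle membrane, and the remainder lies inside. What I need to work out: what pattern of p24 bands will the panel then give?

Your beads will recover p24 when the tag is reachable on a particle. Equal p24 does not mean equal envelope, though, because tail substitutions can alter incorporation, and the isotype control won't cancel that. Your exposed-site antibody covers this: a negative tag capture is informative only when that construct's positive capture works.

Each construct also differs from the native protein, so the tag could disturb the loop. Swapping a hydrophilic tag into an exposed, hydrophilic stretch should usually be tolerated. Replacing a flanking membrane crossing is riskier, but that would mainly blur the boundaries. Broken particles could expose internal tags, yet they tend to lose p24 during washing and should add only faint background.

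Fourteen 11-residue steps roughly cover the 150-residue tail, so expect clear p24 bands from about two or three adjacent constructs near its start, with perhaps a weaker neighbour where the tag straddles a boundary or sits close to the membrane. The remaining constructs should be near isotype background. The exposed-site antibody should capture every construct that incorporates envelope adequately, and you should judge each tag band against that construct's own positive capture.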